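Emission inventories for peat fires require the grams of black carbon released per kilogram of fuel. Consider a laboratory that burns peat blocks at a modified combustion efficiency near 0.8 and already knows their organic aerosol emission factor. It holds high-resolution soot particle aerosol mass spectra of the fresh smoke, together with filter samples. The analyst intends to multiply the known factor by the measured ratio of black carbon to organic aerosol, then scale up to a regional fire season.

The inventory depends on ending the black carbon sum at C₄⁺. Larger clusters, chiefly C₅⁺, can form roughly nine tenths of the apparent signal in smoldering smoke, probably because the laser chars organics. Counting them could exaggerate regional emissions tenfold. Add the nitrate-equivalent C₁⁺–C₄⁺ signals, divide by collection efficiency and by a relative ionization efficiency based on those ions, and then divide by concurrent laser-on organic aerosol. Validation is sparse and covers only this ratio. Before scaling up, check it against thermal-optical elemental carbon/(1.8 × organic carbon), correcting the filters for adsorbed vapor.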